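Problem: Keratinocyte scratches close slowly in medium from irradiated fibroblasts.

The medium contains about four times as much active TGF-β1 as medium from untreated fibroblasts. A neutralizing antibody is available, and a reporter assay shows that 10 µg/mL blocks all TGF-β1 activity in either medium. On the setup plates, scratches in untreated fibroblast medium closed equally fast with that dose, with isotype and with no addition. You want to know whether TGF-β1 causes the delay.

A factor that slows migration in excess can also support it at normal levels. When it does, complete blockade replaces a surplus with a shortage and can hide a rescue. Here, full blockade left control closure unchanged, so one saturating dose is appropriate.

Run both media with 10 µg/mL antibody or matched isotype, and repeat with independent batches. Divide the closure gained with antibody in irradiated-cell medium by the gap between the two isotype groups. A value near one implicates TGF-β1, while a value near zero points to other mediators.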